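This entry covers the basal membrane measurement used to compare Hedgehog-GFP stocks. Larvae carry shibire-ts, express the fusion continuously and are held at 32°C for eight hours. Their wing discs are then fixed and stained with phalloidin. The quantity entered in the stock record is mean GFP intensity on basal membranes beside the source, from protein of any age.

The record asks for protein of any age. Expression history misleads when basal buildup is used to locate new Hedgehog, which forms apically biased puncta when induced with the block. Here the accumulated pool is the target, so image basally as usual.

1. Fix promptly, because cooling restores endocytosis.
2. Locate the basal surface in phalloidin side views, because discs curve.
3. Acquire short basal stacks with identical, unsaturated settings, so that intensities are comparable.
4. Subtract background from GFP-negative discs to remove autofluorescence, and record one mean per disc.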